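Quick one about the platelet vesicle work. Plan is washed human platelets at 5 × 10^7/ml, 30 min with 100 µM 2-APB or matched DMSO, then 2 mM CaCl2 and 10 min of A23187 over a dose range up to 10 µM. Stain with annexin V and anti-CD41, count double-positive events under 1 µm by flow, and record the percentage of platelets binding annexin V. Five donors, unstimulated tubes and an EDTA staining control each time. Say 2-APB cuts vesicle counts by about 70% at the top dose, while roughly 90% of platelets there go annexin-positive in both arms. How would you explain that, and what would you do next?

The telling detail is that about 90% of platelets still bind annexin V with 2-APB present. With a drug at 100 µM and an ionophore at 10 µM or less, I'd wonder whether the drug simply disables the stimulus. But scrambling itself needs a large, sustained calcium rise, so A23187 is clearly still working. A modest loss of potency could hide at a saturating dose, but your dose range would expose that as a rightward shift in annexin binding. Ionophore interference is therefore an unlikely explanation for a 70% drop.

I'd read this as 2-APB inhibiting the release of phosphatidylserine-positive vesicles while largely sparing phosphatidylserine exposure. Its familiar effects on IP3 receptors and store-operated entry are poor explanations, because A23187 carries calcium across membranes without needing those channels. The likely target lies downstream of calcium entry, in cytoskeletal detachment, budding or scission.

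Next I'd test calpain, since shedding depends heavily on it. Blot for talin or filamin cleavage with and without 2-APB, using calpeptin as a positive control for inhibition. Reduced cleavage would point to calpain or its activation, with a low-affinity calcium dye helping to separate the two. Normal cleavage would point to membrane budding or scission, and imaging could show whether buds fail to form or fail to detach. I'd also titrate 2-APB and compare analogues such as DPBA and DPTHF to learn which part of the molecule matters.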